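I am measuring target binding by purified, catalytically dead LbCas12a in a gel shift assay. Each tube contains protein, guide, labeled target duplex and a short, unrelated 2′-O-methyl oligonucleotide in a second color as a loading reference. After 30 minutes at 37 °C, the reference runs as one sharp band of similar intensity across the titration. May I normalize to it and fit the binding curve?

Yes, go ahead. Fully 2′-O-methyl or phosphorothioate strands are at risk when target switches on cleavage-competent LbCas12a, and complete protection then takes locked nucleic acid throughout. Your protein is catalytically dead, so binding triggers no such cutting and your reference is suitable.

Divide each target band by its lane's reference, calculate bound/(bound + free), and fit that against protein concentration as usual. Should you move to active enzyme, check the reference on a denaturing gel first, because labs differ on how well these modifications protect.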